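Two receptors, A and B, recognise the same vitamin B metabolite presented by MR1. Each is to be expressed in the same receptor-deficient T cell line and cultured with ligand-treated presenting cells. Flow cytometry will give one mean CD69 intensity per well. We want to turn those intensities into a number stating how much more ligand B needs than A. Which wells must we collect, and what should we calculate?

Each intensity is a function R(d, t) of dose and time. The number sought is dB/dA, where RA(dA, t) = RB(dB, t) on the rising curves. Finding those doses requires a titration. Time also matters, because MR1-reactive receptors in transduced lines can show a ratio near ten at 4 hours yet equal intensities overnight at one dose. Finally, R depends on each line's general signalling capacity, which similar anti-CD3 responses exclude as the explanation. Therefore titrate ligand from 0.0001 to 1 nM, harvest cocultures and anti-CD3 wells at 4 hours, and calculate dB/dA.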